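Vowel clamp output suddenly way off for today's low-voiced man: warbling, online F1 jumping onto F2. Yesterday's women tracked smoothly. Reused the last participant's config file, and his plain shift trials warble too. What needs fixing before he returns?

The reused config is almost certainly the problem, with tracking settings for a woman's voice applied to a low male one. Plain shifts warble too, so fix the tracker before touching the clamp code.

1. The LPC order is probably too low. A longer vocal tract fits more formants into the same bandwidth, so the model misses F1 or merges it with F2. Load the male defaults and try neighboring orders. In Audapter at 16 kHz, the usual nLPC is 17 for men and 15 for women.

2. The expected formant values may be pulling the tracker upward. Set those priors (fn1 and fn2 in Audapter) near his own F1 and F2, measured in Praat with a 5000 Hz ceiling.

3. The analysis window may be too short for his pitch. Suspect this if the tracks stop jumping but still ripple. Lengthen it to cover about three pitch periods, or 35 ms at 85 Hz, and remeasure the feedback delay afterward.

4. The clamp targets may still be hers. That wouldn't explain the plain shift trials, but it would leave the clamp wrong even with good tracking. Recompute his medians from a cleanly tracked baseline, since today's online values are contaminated.

You can test all this before he returns by running today's microphone recordings through the software offline. Change one setting at a time, starting with the order, and overlay the tracks on a spectrogram. Check every vowel, especially back vowels like the one in "hod," where F1 and F2 are close. Then listen to a plain shift and a clamp. If the audio cuts in and out, check that the voicing threshold suits his level.

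If only creaky stretches still fail, ask him to speak slightly louder and higher. If no setting tracks him reliably, exclude him. Either way, drop today's perturbed trials and note his prior exposure. From now on, start everyone from a fresh config and check about ten practice words first.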